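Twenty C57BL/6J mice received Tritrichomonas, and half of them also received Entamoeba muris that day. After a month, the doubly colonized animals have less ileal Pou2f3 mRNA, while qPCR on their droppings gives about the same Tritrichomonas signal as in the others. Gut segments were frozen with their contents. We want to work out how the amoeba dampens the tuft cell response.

A hasty reading would credit immune suppression, wrongly taking equal fecal copies to prove equal colonization. Consider how each number arises. Tuft cells respond to succinate from resident protists. Fecal copies roughly reflect residents multiplied by the fraction shed, divided by stool output. If that fraction changes, residents can decline while fecal copies hold steady. So quantify Tritrichomonas rDNA in weighed cecal contents and plot each mouse's Pou2f3 against it. Groups sharing one line support a burden explanation, though only by correlation. Ileal qPCR is too erratic to substitute, and cecal succinate can stay high as the response weakens.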